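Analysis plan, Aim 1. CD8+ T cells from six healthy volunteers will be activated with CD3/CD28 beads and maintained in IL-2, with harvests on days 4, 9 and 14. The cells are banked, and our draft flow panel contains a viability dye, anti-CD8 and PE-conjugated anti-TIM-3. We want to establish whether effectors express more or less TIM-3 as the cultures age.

Routine staining could report declining expression while TIM-3 actually accumulates, because older effectors can hold much of it internally. We will therefore surface-stain two aliquots per harvest, fix and permeabilize both, and restain only one with the same conjugate. Background-subtracted medians give surface signal S (stained once) and total signal T (stained twice). Each donor's day 14/day 4 ratio will be reported separately for S and T. Falling S with rising T will suggest an inward shift. This paired assay still needs validation, so whole-cell immunoblots will check the direction of T.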